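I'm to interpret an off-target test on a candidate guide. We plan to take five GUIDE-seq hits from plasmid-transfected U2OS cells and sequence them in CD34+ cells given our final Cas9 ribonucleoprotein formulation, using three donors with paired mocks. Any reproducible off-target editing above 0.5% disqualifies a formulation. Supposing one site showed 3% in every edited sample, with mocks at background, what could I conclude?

Sequencing error is the obvious worry, but it would appear in the mocks too.

More interesting is that the candidates are chosen in one system and judged in another, which can leave real positives off the list. Sites found only by homology search can be edited in primary cells, so claiming high specificity would mean sequencing those as well.

However, omissions mislead only if my conclusion depends on there being nothing else. Our rule needs just one site over the limit, and undiscovered sites could only add to the count. I would conclude that this formulation fails, and report the site and its editing frequency without enlarging the panel.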